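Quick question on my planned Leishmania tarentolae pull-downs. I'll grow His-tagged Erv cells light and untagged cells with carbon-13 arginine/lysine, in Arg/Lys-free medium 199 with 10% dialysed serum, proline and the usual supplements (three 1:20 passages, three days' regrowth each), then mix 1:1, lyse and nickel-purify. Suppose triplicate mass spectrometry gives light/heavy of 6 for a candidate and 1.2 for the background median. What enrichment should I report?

Let's follow the label from the medium to the ratio. Three 1:20 passages give us 8,000-fold dilution, or about thirteen doublings with full regrowth, so the original light protein is negligible. Dialysis removes most free arginine and lysine from serum, and Leishmania depends on an external supply of both. Digested serum protein could still contribute some light residues, so we should size that up. If incomplete labelling caused the entire background ratio of 1.2, the heavy cells would be about 9% light, since 1.09/0.91 is about 1.2. Correcting our candidate on that basis gives 6 × 0.91 − 0.09, or about 5.4, which barely changes the reading.

Could the label become something else? Arginine carbon reaching proline would split the heavy peptide signal, but we supply unlabelled proline, and arginine diverted into polyamines does not appear in our peptides. We would expect little distortion.

Next we mix, lyse and purify. Proteins that bind nickel on their own come from both cultures and set our baseline, while subsequent losses affect both isotopes alike. A true partner could exchange with its heavy counterpart in the shared lysate, but that pulls its ratio towards background and cannot create this enrichment.

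We should report about fivefold enrichment over background, from 6/1.2 = 5 (log2 about 2.3), giving the raw ratio and background median alongside it. That supports specific co-purification with tagged Erv, although it does not establish direct binding.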